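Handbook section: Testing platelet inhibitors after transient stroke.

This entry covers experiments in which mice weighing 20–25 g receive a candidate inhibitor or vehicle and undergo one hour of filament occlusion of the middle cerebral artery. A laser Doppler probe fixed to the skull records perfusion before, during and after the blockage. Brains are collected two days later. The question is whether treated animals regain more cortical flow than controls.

Use collagen-coated filaments for this work. With bare nylon, flow can rebound to over 80% of baseline without treatment, concealing a drug's benefit. Collagen is intended to add thrombosis that persists after removal, leaving roughly 35–40% of baseline flow.

1. Cut 6-0 nylon into pieces about 20 mm long, then heat-blunt, mark and disinfect them. These jobs come first because heat and solvents may harm collagen.
2. Weigh a dry batch on a microbalance, since neither dip number nor coated length is established.
3. Dip the insertion ends repeatedly into 1 mg/ml fibrillar collagen sold for aggregometry, and air-dry them. This is the essential step. Gelatin and soluble culture collagen may not activate platelets as well.
4. Reweigh and divide the gain by the number of filaments. Aim for about 5 µg each, then fix the procedure so that batches match.
5. Recheck tip diameters, store the filaments dry, and avoid heparin. These precautions protect the fit, the coating and the clotting response.
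6. Pilot coated and bare filaments of matching diameter with vehicle, because the expected values rest on preliminary evidence and cerebral thrombi have not been shown directly. Compute 100 × signal / preocclusion baseline, require a drop below 20%, withdraw at 60 minutes, and record for 60 more.
7. Confirm a lasting deficit. Nearly full recovery calls for checking collagen activity and load, while excessive mortality calls for trying less collagen.
8. Size the drug study from the pilot variance. Exclude perforations and failed occlusions, but never low reflow alone, which is the outcome.
9. Assess neurological scores and swelling-corrected infarct volume at 48 hours to learn whether better flow means less injury.

Omit coating if controls already have a reproducible thrombotic deficit or the experiment requires prompt, complete reperfusion. Conventional antiplatelet drugs are not established positive controls in this model.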